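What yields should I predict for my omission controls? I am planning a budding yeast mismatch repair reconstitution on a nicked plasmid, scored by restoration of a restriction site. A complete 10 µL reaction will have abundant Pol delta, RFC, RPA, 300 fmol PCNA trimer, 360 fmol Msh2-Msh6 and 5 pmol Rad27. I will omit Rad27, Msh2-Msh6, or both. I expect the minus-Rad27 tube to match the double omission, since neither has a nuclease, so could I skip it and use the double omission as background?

Keep the minus-Rad27 tube, and predict almost no product in it, even though the double omission should give a clear signal. Abundant Pol delta restores the site by displacing the nicked strand. Msh2-Msh6 at your slight excess over PCNA shuts down nearly all of this, conceivably by occupying the available PCNA. Using the double omission as background would therefore make Rad27's contribution look too small.

1. Verify this at your concentrations before adding any nuclease. Run the core of Pol delta, PCNA, RFC and RPA alone, then with 360 fmol Msh2-Msh6, then with Msh2-Msh6 and a clear excess of PCNA, for example 1.5 pmol. Product should be present, drop away and come back. That sequence confirms suppression.

2. Run the four main reactions at 300 fmol PCNA. Expect displacement product when both proteins are omitted, hardly any product when only Rad27 is omitted, and mature product in the complete reaction. When only Msh2-Msh6 is omitted, expect mixed or flap-free products, with a yield that can exceed the complete reaction's.

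3. Measure total cut DNA and mature product separately. In the double omission, the fragment carrying the flap will lag while the other migrates normally. That lane and the complete one can have comparable totals while containing different molecules.

4. Test recognition directly, because Rad27 can give plenty of normal-looking product without Msh2-Msh6. Substitute Msh2-Msh6-F337A in the complete reaction. It cannot bind mispairs, and you should see no repair. Suppression of displacement does not require mispair binding, so this control is not equivalent to leaving Msh2-Msh6 out.

5. Choose the baseline from step 1. If suppression is confirmed, make your first calculation of Rad27 activity the complete yield minus the minus-Rad27 yield.

Put all three omissions on the gel, and write "near zero" beside minus-Rad27 in your predictions.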